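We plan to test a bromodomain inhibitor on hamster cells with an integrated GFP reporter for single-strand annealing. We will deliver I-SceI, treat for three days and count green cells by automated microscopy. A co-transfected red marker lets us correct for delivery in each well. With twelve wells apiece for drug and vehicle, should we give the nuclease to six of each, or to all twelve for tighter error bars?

Most people would worry about unequal transfection, but your red marker already covers that.

I would look at the fact that the reporter spends three days exposed to the treatment it is judging. Whatever acts on a process may also act on its indicator, and you see only the net result. In yeast, blue light generates peroxide, which brightens the sensor HyPerRed, but it also bleaches the sensor, so the trace falls as peroxide rises.

Your inhibitor could likewise pull two ways, reducing repair of I-SceI breaks while creating green cells by another route. You would then dismiss an effective compound. The BET inhibitor birabresib gives nuclease-independent GFP in a glioblastoma EJ2-GFP line. The evidence extends no further than that pairing, and the cause is unproven, so in hamster cells it is something to test.

Take the six-and-six layout, and use it for every drug and reporter. Give the no-nuclease wells the same marker, dose and duration, and examine them first. If the drug leaves them unchanged, the ordinary comparison stands. If they rise appreciably relative to the I-SceI signal, don't rely on subtraction, because the signals may not add simply. Pretreat fresh cells for two hours, transfect non-replicating reporter plasmids linearized in vitro, and read at 24 hours, dividing by the signal from intact plasmids under the same treatment.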